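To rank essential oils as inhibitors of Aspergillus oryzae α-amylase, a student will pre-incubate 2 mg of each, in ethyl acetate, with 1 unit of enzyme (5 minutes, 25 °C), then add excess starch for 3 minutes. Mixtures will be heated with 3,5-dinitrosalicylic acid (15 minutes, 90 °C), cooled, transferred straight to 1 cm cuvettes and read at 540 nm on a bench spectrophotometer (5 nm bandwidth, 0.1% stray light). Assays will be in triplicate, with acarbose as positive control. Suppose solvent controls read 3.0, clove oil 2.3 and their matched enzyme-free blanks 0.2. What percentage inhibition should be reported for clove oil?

No percentage should be reported from these readings. The usual calculation gives (2.8 − 2.1)/2.8 = 25%, but this probably underestimates the inhibition.

That calculation requires absorbance to be proportional to the maltose released. With 0.1% stray light, even an opaque sample appears to transmit 0.1% and reads about 3.0. The solvent control is therefore at the instrument's ceiling, and its true absorbance is unknown. The clove reading is much less distorted, corresponding to roughly 2.4. If the control were really 3.5, inhibition would be about 33%, and if it were 5.0, about 54%. Neither blank subtraction nor replication recovers the missing value, and weaker oils could all appear inactive, spoiling the ranking.

The student should dilute the developed mixtures and blanks equally, perhaps tenfold, to read below about 1, and convert the readings using maltose standards treated identically. If the control exceeds the linear range of those standards, the assay needs repeating with less enzyme. Inhibition is then 100 × (1 − maltose with oil/maltose with solvent).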